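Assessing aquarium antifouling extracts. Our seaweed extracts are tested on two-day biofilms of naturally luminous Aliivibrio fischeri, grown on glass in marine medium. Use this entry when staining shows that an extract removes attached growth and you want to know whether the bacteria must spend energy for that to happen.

Most people first try preservative-strength sodium azide, which may leave biofilms responsive.

1. Titrate 0.5–10% (w/v), reading light every 15 minutes. Salmonella films can require about 6% for two hours, but this species may differ. Weigh in a hood and exclude acids, because azide can kill.
2. Maintain the lowest dose that holds background throughout extract treatment, since inhibition is reversible.
3. Check that azide alone retains biomass, so losses reflect the extract.
4. Wash azide from matched wells, because dispersal returning only there supports an energy requirement.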